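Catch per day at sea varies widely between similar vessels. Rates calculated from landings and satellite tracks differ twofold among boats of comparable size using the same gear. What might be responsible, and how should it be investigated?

Real differences in skipper skill, grounds and working hours are the likeliest explanation, and can readily produce a twofold spread. Check the calculation first, though, because that is quickest.

- Sea time may be inflated when a unit falls silent through a port call, merging two trips. Compare about ten trips each from the highest and lowest boats with logbooks. Rebuild faulty trips by splitting at near-port gaps long enough for a stop, confirmed against landings, and counting only travel to and from the dock.
- Landings may be mismatched or mix gutted and whole weights. Match each sale to one trip and convert to live weight.
- Steaming time may differ. Recalculate per fishing hour and see whether the gap closes.
- Targeting and discarding may differ. Compare species and size composition, using observer data if available.

Then model trip catch against effort, area, month and target, with a vessel random effect. If the rankings persist across years, ask the skippers what they do differently.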